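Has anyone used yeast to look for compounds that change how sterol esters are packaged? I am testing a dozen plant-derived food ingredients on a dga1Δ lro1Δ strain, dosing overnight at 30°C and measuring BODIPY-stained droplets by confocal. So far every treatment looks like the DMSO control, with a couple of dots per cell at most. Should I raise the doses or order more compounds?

Rerun your current doses with the cells growing at 37°C for 24 hours. Your strain stores only steryl esters, and at 30°C it has so little to package that even removing seipin, a major droplet assembly protein, changes the picture only modestly. A compound that partly impairs assembly could easily look inactive. At the higher temperature the cells accumulate more ester, most have three or more droplets, and seipin loss gives an obvious mixture of minute and giant ones.

Start triplicate cultures at OD600 0.1 in inositol-free synthetic medium with 2% glucose. Include DMSO-treated parent and sei1Δ in the same background, plus a 30°C set. Make sure treated cultures reach stationary phase and remain viable, because a tolerated dose may become harmful with heat. Count empty cells too, and plot diameter histograms, as averages can hide changes at both ends.

The gain in sensitivity is known for seipin complex mutants and may not extend to chemicals. Take an inactive result seriously only when your warmed parent has more droplets and sei1Δ looks clearly wrong.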